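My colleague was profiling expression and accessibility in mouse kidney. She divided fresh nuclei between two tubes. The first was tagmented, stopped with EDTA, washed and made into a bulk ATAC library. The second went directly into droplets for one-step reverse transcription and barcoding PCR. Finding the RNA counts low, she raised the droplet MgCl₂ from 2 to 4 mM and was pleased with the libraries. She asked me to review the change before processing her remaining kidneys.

Her approach is sound. More magnesium becomes a concern when the nuclei entering the droplets have already been tagmented. In that design, residual Tn5 apparently resumes cutting as the nuclei lyse, and carried-over adapters can prime unwanted products. RNA recovery then rises at the expense of the ATAC fraction of reads in peaks, and decoy DNA and an adapter-blocking oligonucleotide are worth including.

Here, the nuclei were divided before tagmentation. Those in the droplets never met Tn5 or its adapters, and the ATAC material never met the droplet mix. The change cannot affect her accessibility library, and those additives would have nothing to suppress.

She should judge it as she would any RT-PCR adjustment, by comparing UMIs and genes per nucleus at equal sequencing depth and inspecting the library trace for primer dimers. If those are satisfactory, she can adopt 4 mM for all remaining samples. She should retitrate if she alters the nucleotides, since they bind magnesium. The bulk ATAC libraries need only their usual quality checks.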